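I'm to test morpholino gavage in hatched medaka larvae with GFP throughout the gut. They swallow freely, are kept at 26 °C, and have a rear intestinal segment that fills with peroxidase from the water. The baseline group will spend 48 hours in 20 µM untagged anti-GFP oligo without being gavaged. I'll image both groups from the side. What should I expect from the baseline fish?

The chorion would be the obvious worry as a barrier, but these fish have hatched.

What bothers me is that the baseline assumes a reagent does nothing unless we deliver it, while some cells are busy drinking the fluid it sits in. Bulk uptake bypasses the surface membrane. Most cargo may stay in vesicles, but when intake is heavy, a small leak can be enough.

My peroxidase-filled cells are such drinkers. I suspect they will dim in the baseline fish too, so I would underestimate gavage, or even call it a failure.

In zebrafish at 6 days post fertilization, ordinary morpholino at 20 µM in the water gives useful, partial knockdown, with uptake confined to pinocytic mid-intestinal enterocytes. It takes 24 hours before a challenge and continued exposure during it, or about 48 hours for a stable protein. Medaka needs its own check. I'll make a matched control oligo the baseline, treat the anti-GFP bath as an experimental group, and measure background-corrected fluorescence in the uptake segment. If soaking dims it enough, I can drop gavage for those cells.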